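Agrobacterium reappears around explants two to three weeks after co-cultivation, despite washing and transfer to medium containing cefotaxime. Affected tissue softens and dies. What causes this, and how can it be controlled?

Most likely, too many bacteria build up during co-cultivation, survive washing inside wounded tissue, and regrow as the cefotaxime decays. I'd reduce the inoculum and move to fresh medium containing 300 to 400 mg/L timentin every 10 to 14 days.

- If explants are already slimy after co-cultivation, the load is too high. Use an OD600 of 0.1 to 0.3, blot well, and co-cultivate for two days at 20 to 22°C on sterile filter paper.
- If growth appears only on ageing plates, the antibiotic is running out. Add it below 55°C, use plates within two weeks, and make the first transfer after a week.
- If growth starts on tissue above the agar, contact is poor. Use smaller explants and lay them flat.
- If bacteria grow when streaked on fresh cefotaxime medium, suspect bad stock, a tolerant strain or a contaminant. Streak your original strain alongside, and test both on timentin.

Discard soft explants. Rinse healthy ones three times in sterile water, soak for 15 to 20 minutes in 500 mg/L timentin, blot dry, and plate well apart. If that fails, try meropenem at about 25 mg/L, checking regeneration on a small batch first. Maintain the antibiotic for at least two to three months, and test a few pieces without it before withdrawing it.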